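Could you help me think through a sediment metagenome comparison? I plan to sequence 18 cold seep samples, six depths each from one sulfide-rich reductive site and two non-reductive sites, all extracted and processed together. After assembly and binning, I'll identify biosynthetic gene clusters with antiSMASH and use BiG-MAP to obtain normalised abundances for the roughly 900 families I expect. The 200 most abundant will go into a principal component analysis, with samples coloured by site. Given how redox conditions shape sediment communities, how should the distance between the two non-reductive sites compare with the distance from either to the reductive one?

Processing everything together should make extraction and library biases largely shared, but read mapping may not cancel as neatly. If one site assembles better, its gene clusters will be overrepresented in your reference, and the others will appear depleted. That could stretch the distances, but reversing their order would take a severe imbalance. Mapping every sample to one pooled catalogue and comparing the fraction of reads recruited should reveal that.

Keeping only 200 families could also hide rare ones that distinguish the two non-reductive sites. However, abundant families carry most of the variance in an unscaled PCA, and redox conditions change the dominant organisms, including methane-oxidising archaea and sulfate reducers. The discarded families would need a strong, coordinated, contrary pattern to overturn this, which is unlikely if you rank across all samples without using site labels.

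I would expect the two non-reductive sites to lie closer to each other than either does to the reductive site, probably overlapping, with the reductive samples separating along a leading axis. Depth will spread each group, and deeper non-reductive samples may drift towards the reductive ones. With only one reductive site, describe the separation as a site difference consistent with redox control.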